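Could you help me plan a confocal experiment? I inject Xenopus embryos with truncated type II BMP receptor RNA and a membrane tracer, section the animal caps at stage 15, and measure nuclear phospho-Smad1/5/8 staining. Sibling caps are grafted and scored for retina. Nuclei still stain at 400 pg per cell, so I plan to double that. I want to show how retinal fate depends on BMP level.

Go down in dose, and add a phospho-Smad2 measurement. This receptor can shut down much of Activin/Nodal signaling while BMP staining persists. Because blocking both encourages retina, your curve could credit BMP with a joint effect.

1. Inject 0, 30, 60, 125, 250 and 400 pg per cell, ideally in three clutches.
2. Stain neighboring sections for the two phospho-Smads, keeping imaging settings fixed. Divide each background-subtracted nuclear intensity by its sibling control value.
3. Confirm that 100 µM SB431542 reduces the phospho-Smad2 stain. If the signal is too faint to show a decrease, blot 20–75 µg of sibling protein prepared with phosphatase inhibitors.
4. Set your ceiling at the last dose where phospho-Smad2 remains within control variation. If BMP is unaffected up to that ceiling, switch reagents or call the treatment dual inhibition.

Findings vary among labs, so treat this series as your check. If you later move beyond caps, compare eye-field expression and retina formation with and without Activin/Nodal inhibition. Continuous dual blockade can repress eye-field genes in adherent human embryonic stem cells.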